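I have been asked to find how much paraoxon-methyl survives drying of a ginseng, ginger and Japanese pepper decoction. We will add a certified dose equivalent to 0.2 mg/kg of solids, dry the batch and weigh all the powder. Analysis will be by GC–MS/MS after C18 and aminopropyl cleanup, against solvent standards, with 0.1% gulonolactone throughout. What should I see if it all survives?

Most people would worry about water loss changing the concentration, but the dose is already expressed on solids.

My concern is that a crude material will be judged on a scale set by pure solutions. Other constituents can muffle detection, so that something present seems to have gone. Sheep nasal extracts do this to PCR, hiding infections that appear once the extract is diluted. Here the herbs could lower my peak, and I would credit the dryer with removing pesticide.

Indeed, I should expect about 0.1 mg/kg even with complete survival. Despite the reputation of oxons for enhancement, paraoxon-methyl, like fenchlorphos oxon, reads about half in this matrix with gulonolactone in sample and standard alike. That additive helps other analytes, but its combination with matrix may be the cause.

I'll first spike cleaned extract of undosed powder in triplicate and compare it with solvent standards, with and without protectant. Then I'll calibrate in that extract, requiring 70–120% from an independent spike before calculating any drying loss.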